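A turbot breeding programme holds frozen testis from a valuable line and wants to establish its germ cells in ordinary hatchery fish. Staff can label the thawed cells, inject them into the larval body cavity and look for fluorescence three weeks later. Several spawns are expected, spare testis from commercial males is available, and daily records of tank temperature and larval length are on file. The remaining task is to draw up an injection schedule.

A positive larva arises when injected cells reach the developing gonad and stay there. Immature immunity makes the youngest larvae look ideal, but the gonad may accept cells only briefly. In Senegalese sole, the stage to choose is the onset of metamorphosis, about 10 days after hatching and 5.2 mm at 22 °C. Expect roughly a quarter of those recipients to incorporate cells, and less than half that share earlier or later. The evidence is limited and the mechanism unproven, so find the best stage for turbot before thawing valuable tissue.

1. Use hatchery records to predict metamorphosis at your temperature, remembering that cooler water delays it. Check larvae daily for early eye migration.
2. Divide each of several spawns into groups for injection before metamorphosis, at its onset, near its end and afterwards. This is the step that matters most.
3. Dissociate spare testis and label the cells with PKH26. As a starting recipe from sole, use fragments frozen in L-15 with 1.5 M DMSO, 0.5% BSA and 5.5 mM glucose.
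4. Confirm that turbot tolerate the sole procedure, which is one minute in 75 mg/L MS-222 in seawater, followed by about 13 nL injected intraperitoneally through a ground needle with a 40–60 µm opening. Then inject each group as it reaches its stage.
5. Rear replicate batches beside uninjected siblings of the same age, which reveal background mortality and autofluorescence. Sole are held at about 20 °C, but use a temperature suited to turbot.
6. At three weeks, divide the number with labelled cells in the gonadal region by the number examined. Report survival separately.
7. Choose the stage that performs best across spawns. Calculate larvae to inject as positives wanted / (survival × incorporation), and add a margin.

Fluorescence shows where cells have lodged, but it does not prove that the fish will produce donor gametes.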